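How much goes uncounted when only finished acts are scored? I've been reading about rats trained to keep their noses in a port until signalled. Impulsivity is often logged as an early visit to the reward, but far more often the rat withdraws, stops and goes back. The score requires both an impulse and its completion, so it underestimates impulses. Any measure taken at the end of a sequence could do that.

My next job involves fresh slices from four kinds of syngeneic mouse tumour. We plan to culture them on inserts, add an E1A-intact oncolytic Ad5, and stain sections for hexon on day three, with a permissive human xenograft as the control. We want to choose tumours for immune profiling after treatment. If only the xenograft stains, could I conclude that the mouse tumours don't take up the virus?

I'd be judging a beginning by an ending again. Hexon is a late capsid protein, so it's the reward visit, while early gene expression is the withdrawal. Infections that stop between them would vanish from my count, and I could reject all four tumours needlessly. Blank sections would establish only that hexon was undetectable.

Cultured mouse tumour cells can express E1A and raise MHC I and CD80 with no hexon, reporter or killing, and their tumours can respond to treatment. I don't know that slices do this, so I'll take extra ones at 24 and 48 hours for E1A blots, with mock and immediately washed controls. Faint bands will get RT-qPCR with a no-reverse-transcriptase control, since viral DNA could just be particles stuck outside. Any tumour making new E1A stays on my list.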